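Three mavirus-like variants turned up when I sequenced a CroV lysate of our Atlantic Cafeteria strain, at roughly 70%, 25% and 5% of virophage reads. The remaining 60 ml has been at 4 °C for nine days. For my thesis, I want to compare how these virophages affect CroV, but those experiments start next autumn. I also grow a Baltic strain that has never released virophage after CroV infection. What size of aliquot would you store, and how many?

I would spend the lysate this week on making Baltic cells with integrated virophage, and store those. Free particles are said to be noninfectious after freezing, and another Atlantic induction may not give you these three variants. Cloning also helps your comparison, because a carrier clone usually holds just one.

**This week,** clear CroV with two successive 0.22 µm filtrations. Set up a dose series in Baltic cultures, adding no CroV. Carry 1 ml into 20 ml of fresh medium on days two, four and six.

**On day seven,** wash cells for qPCR. Choose polymerase B primers covering all three variants, because integrase would also count inactive remnants. Derive copies per host genome from standard curves, or from 2^(−ΔΔCt) if you have a host reference gene and a one-copy calibrator. Plate a culture reading 0.1–0.3 at 0.3 cells per 200 µl well. Only a few wells per plate will be positive, so the rarest variant may take many plates and could still be missed.

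**On day fourteen,** screen the wells, expand the positives, and identify their variants. Freeze several vials of each, plus plain Baltic cells, using a procedure you know they survive. Your CroV belongs in the fridge, with renewal every few months.

**Next autumn,** bring each clone to about 7 × 10⁵ cells/ml and add CroV at a multiplicity of infection (MOI) of 0.01–0.1. Wait until at least nine cells in ten are dead, filter twice, and quantify DNase-resistant genomes. Perhaps only a tenth to a fifth will be infectious. Expect little virophage, and amplify it once in plain Baltic cells at MOI 0.01 or lower, with CroV at 0.1. Heavier dosing holds CroV back. Collect as before and use the chilled stock inside two weeks.

**Well before then,** do a complete practice recovery with replicate flasks and a CroV-infected Baltic control. Check that nothing multiplies without CroV, and sequence each product. No measurements accompanied the freezing claim, so spare filtrate is worth a freeze-and-infect test too.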